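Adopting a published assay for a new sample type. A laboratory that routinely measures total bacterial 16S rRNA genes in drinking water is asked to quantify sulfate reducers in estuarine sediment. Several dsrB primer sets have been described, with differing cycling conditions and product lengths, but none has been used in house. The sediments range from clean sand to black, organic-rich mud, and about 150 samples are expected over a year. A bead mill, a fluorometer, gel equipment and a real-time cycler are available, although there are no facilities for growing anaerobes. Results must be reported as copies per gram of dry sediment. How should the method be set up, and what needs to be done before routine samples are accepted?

I would set up a SYBR assay with a synthetic standard and validate it on both sand and mud. Compare the published primers against a current dsrAB database, favouring broad coverage and a short product. DSRp2060F with DSR4R, giving about 350 bp, is a common starting point. A linearised dsrB plasmid or synthetic fragment, plus purchased Desulfovibrio DNA as a positive control, avoids any culturing.

Start with the published conditions, then optimise annealing temperature and primer concentration on sediment DNA. Check melts and gels, and send products from sand, mud and intermediate sediments for deep sequencing. Broad primers can amplify unrelated genes that inflate SYBR counts despite a correct band and matching Sanger read, so search the reads against a general nucleotide database to find what fraction is dsrB. Quantify the standard by fluorometer and run tenfold dilutions from ten million to ten copies, aiming for 90 to 110% efficiency and R² above 0.98. If specificity or efficiency stays poor, try your second choice of primers.

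Extract about 0.25 g with a bead-beating soil kit, and dry a parallel subsample at 105 °C to constant weight. Before accepting samples, establish recovery with a spike added before extraction, inhibition by dilution, detection and quantification limits, and precision from triplicate extractions on three days. Write acceptance limits into the procedure, and include blanks and an aliquot of frozen, homogenised reference sediment in every batch.

Multiply copies per reaction by the dilution factor and the ratio of elution to template volume, then divide by dry mass extracted. Report gene copies, since these do not directly measure cells or activity. Until deep sequencing confirms specificity, call them apparent copies and note that they may be inflated.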